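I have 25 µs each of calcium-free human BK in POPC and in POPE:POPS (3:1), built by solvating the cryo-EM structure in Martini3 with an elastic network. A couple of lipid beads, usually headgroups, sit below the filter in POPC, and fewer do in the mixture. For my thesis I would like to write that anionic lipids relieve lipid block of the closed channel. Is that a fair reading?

Not yet. Two beads represent about eight heavy atoms, whereas atomistic block involves tails and roughly twenty or more. Your cavity is probably still wet. Calcium-free BK usually dewets atomistically, but the elastic network may prevent that. Once water is excluded, expect much more lipid and possibly no difference between your membranes.

Cross both membranes with wet and dry conditions. To dry the cavity, remove its water and add a water-only repulsion, V = ½k(R − r)² inside radius R and zero outside, with r measured from the centre of a ring of pore-lining backbone beads. Start at R = 1.1 nm and adjust R and k in short runs. Keep the protein aligned with backbone restraints of about 1 kJ/mol/nm² in all four systems.

Sample each for tens of microseconds over independent replicas, counting water, headgroups, tails and distinct lipids. Give two composition differences, tentatively assigning wet to an intermediate and dry to the closed state. Any claim about charge also needs pure POPE.

This behaviour has had little testing across networks, so measure the water in yours.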